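A purple ring can remain on a glass vial after an hour in ethanol. It is stained bacterial film, and its dye was supposed to dissolve for measurement. When treated films keep more dye than controls, precise readings can hide a real increase. A second extraction, in acetic acid, brings out the remainder.

Now picture a dish of mouse intestine after a night in culture. The villi that lined it have come loose, and they may hold the whole detectable gene response. Lift out only the tissue and you get plenty of RNA, but no effect. You have to spin down the medium too.

In both cases the ordinary quality checks pass, because none examines what was left behind.

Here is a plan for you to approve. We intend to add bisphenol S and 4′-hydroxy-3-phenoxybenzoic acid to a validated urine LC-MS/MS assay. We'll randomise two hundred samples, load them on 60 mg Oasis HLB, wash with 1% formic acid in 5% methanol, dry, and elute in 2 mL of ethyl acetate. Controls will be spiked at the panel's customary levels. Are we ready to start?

Notice that we are trusting new targets to arrive in the fraction we collect. Things that stick differently travel differently, and those that go astray read low. Ethyl acetate corresponds to the ethanol, the sorbent to the stained film, and the wash to the culture medium. The old analytes could pass while we fill two hundred reports with underestimates and nondetects.

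Indeed, under these conditions HLB loses about nine tenths of the phenolic acid and does badly with bisphenol S, perhaps by failing to release them. Bond Elut Plexa is much better for both, though it can be much worse for polar neutrals.

So begin with pooled urine and the entire panel on both sorbents, running blanks, three spikes before extraction and three after. Analyse the load effluent, the wash and a second, methanolic elution to locate losses. Spiking higher won't rescue real samples, so change the sorbent or test another eluent, and then set control levels from the measured recovery multiplied by the fraction of signal that survives the urine matrix.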